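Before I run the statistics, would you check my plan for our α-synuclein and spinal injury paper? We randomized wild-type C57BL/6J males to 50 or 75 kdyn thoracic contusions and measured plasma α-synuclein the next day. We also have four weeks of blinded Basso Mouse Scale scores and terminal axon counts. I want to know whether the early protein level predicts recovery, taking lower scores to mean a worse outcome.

Your reading of the scores is sound. It becomes doubtful when one group starts with altered dopamine signalling, as Snca knockouts do, because poor stepping can then conceal well-preserved circuits. Those animals merit retesting under a D1/D5 agonist. You have simply measured the protein in wild-type mice, so that extra test is unnecessary.

Model the repeated scores against plasma α-synuclein and time, adjusting for impact force and including mouse as a random effect. Analyse the axon counts separately, and report any relationship with the protein as an association.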